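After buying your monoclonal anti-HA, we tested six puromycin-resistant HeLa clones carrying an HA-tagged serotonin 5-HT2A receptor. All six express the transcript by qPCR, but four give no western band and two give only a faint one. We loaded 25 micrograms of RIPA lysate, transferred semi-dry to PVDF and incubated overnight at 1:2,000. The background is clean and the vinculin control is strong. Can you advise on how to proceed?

If you boiled the samples, please try unboiled lysate first, as 5-HT2A readily aggregates on heating while vinculin is unaffected. These are the likeliest causes, in order:

- The receptor has aggregated or extracted poorly. Lyse fresh cells for 30 to 60 minutes at 4°C with protease inhibitors, then warm in reducing sample buffer at 37°C for 30 minutes. Image the whole membrane, since glycosylation broadens the band and aggregates stay near the top.
- Expression is low, which is common in stable clones despite detectable transcript. Load 30 to 50 µg of a crude membrane fraction, and try the antibody at 1:500 to 1:1,000 with a more sensitive substrate.
- Transfer is incomplete. Try wet transfer overnight at 30 V in the cold with 10% methanol.

To distinguish these, run your two faint clones beside parental HeLa, cells transiently transfected with the same plasmid, and a known HA-tagged protein. A strong transient signal points to low expression in the clones. If only the known protein is strong, check the tag sequence and receptor handling. If that control also fails, suspect the antibody or detection reagents and send us the lot number and images.

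Should the bands stay faint, test HA immunofluorescence and serotonin-evoked calcium responses against parental cells before screening more clones, as modest expression is often ample for functional work.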